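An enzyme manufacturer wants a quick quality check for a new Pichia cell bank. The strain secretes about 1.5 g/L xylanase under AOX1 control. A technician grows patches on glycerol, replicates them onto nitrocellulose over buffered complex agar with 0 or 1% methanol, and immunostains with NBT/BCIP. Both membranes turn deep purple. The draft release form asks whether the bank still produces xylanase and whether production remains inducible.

**1. Should the bank fail because it stains without methanol?**

No. A normally regulated strain this productive can look equally dark at 0 and 1%. The likely reason is that AOX1 becomes partly derepressed once cells leave glycerol. Protein then builds up on the membrane for hours, until even a small share of full output saturates the stain. Omitting methanol is therefore an unreliable negative control, and adding intermediate doses cannot separate two endpoints that are already maximal. The effect is only lightly documented and its cause is unconfirmed, so the technician should verify it with vapor excluded. It should not be assumed for minimal or repressing media.

**2. How should the plate test be repeated to establish that the color is xylanase?**

Use an empty-vector strain as the negative control. Replicate it beside the bank and a known strong secretor across 0–1% methanol, with close spacing between 0.01 and 0.3%. House the methanol-free plates separately. Rinse away all cells before adding antibody, because their phosphatases act on the substrate. Give every xylanase membrane the same development, watching for color within the first 30 seconds, and time any other antigen independently. Dark bank patches beside blank empty-vector patches support xylanase secretion. Color in both points to endogenous phosphatase or nonspecific binding.

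**3. What would establish that the bank is inducible?**

Grow cultures with and without methanol at matched density, and compare serial dilutions of their supernatants by Western blot. Read dilutions where the bands are unsaturated, since equally purple patches do not establish equal output. A shorter incubation or a repressing glucose plate might provide plate contrast, but needs piloting before it enters a release test. A weak secretor can show that the plates induce, with 0.2–0.3% a reasonable starting dose, but the bank's dose must come from its own response.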